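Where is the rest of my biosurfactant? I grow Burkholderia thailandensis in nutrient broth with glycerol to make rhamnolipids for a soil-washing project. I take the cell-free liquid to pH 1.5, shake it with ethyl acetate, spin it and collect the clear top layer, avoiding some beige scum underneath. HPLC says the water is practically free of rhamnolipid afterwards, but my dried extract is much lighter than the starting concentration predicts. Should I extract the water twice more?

Numbers like yours arise when product leaves the water but stops at the boundary. Your scum is an interphase, probably proteins and peptides holding rhamnolipid. Further extractions of depleted water cannot retrieve it.

Your main control is pH, since either too much acid or too little enlarges that layer. Save some fresh supernatant, then adjust triplicate portions to pH 2, 3, 4 and 5. Give each one fifth its volume of ethyl acetate, shake at room temperature for 30 minutes at roughly 250 rpm, and centrifuge. Measure the top layer's volume and assay it directly. Calculate recovery as (organic concentration × organic volume)/(starting concentration × starting volume), and adopt the pH that gives the highest value and least scum.

About pH 3 is a sensible first guess, but it comes from Pseudomonas putida in minimal medium and may not transfer. Nutrient broth supplies peptides that can form an interphase even after careful adjustment, so switch to minimal medium if your strain produces well in it. Meanwhile, keep the scum. Washing it with fresh solvent is untested, but assaying the wash would show whether it helps.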